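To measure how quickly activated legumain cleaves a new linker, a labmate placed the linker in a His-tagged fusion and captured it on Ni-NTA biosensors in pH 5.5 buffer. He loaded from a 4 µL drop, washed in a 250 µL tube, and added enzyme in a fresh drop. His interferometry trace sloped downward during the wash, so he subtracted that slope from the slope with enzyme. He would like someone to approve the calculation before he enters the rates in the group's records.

The subtraction should be removed, because it corrects for a loss that has essentially ended by the time the enzyme arrives. Mild acid lets tagged protein leach into a tube, but in a 4 µL drop the load holds nearly constant, most likely through rebinding. Subtracting tube drift therefore understates cleavage and can make slow rates negative. His early slopes also contain the shift caused by changing vessels.

One extra step fixes the procedure. He should keep the tube wash at 60 seconds, however much it is still falling, and follow it with 30 seconds in a fresh drop of reaction buffer. The shift settles there and the baseline should become flat. He then swaps in 4 µL of legumain in that buffer and calculates −Δsignal/Δtime over the linear stretch, around seconds 2 to 10. The only blank to deduct is one recorded in a drop at matching load.

Few buffers and substrates have been examined this way, so he should run buffer alone and inactive legumain to see that both remain nearly horizontal.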